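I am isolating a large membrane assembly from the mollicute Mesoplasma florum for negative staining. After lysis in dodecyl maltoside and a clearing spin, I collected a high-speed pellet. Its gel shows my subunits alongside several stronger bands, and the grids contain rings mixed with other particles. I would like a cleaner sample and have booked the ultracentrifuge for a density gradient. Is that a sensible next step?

Mixed pellets arise because a high-speed spin collects anything sufficiently large. In Gram-negative bacteria, that can apparently include peptidoglycan fragments carrying OmpA-like proteins, which calls for digesting the resuspended pellet with lysozyme and EDTA and spinning again. Mesoplasma, however, is a mollicute and makes no peptidoglycan, so lysozyme would have nothing to cut.

Run your gradient as booked, keeping detergent present throughout. Examine the fractions by SDS-PAGE and negative staining, identify the main bands by mass spectrometry, and pool the fractions richest in your subunits.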